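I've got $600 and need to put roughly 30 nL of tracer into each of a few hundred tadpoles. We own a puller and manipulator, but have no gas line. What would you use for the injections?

I'd build a timed pressure injector fed by a small airbrush compressor with a tank. Allow roughly $120 for the compressor, $60 for a regulator and gauge, $100 for a fast three-way solenoid valve, $50 for a timer and foot switch, and $150 for a needle holder and tubing. The valve must vent between pulses, or the needle will dribble. The open-source Openspritzer design is a useful guide.

1. Spin or filter the tracer, backfill about 5 µL, and break the tip to 15 to 20 µm.
2. Start around 15 psi and 100 ms, firing into mineral oil over a stage micrometer. Adjust until drops measure about 385 µm across, which is 30 nL. Recheck with each needle and every 25 animals.
3. Anaesthetise small batches in buffered MS-222, typically 0.02% for Xenopus, following your animal protocol, and lay them in a damp agarose groove.
4. Wait a few seconds before withdrawing to limit leakage, then let them recover in clean rearing water. A little Fast Green makes failed shots obvious if it suits your imaging.

If you can borrow a Drummond Nanoject or find one used, take that instead, since it needs no gas and dispenses this volume directly. New ones exceed your budget. To avoid electronics, use an oil-filled 10 µL Hamilton syringe with a micrometer drive, which is slower and must be completely free of bubbles.

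If your site tolerates a tip near 100 µm, a small diaphragm pump with its motor on a timer is cheaper. Start at full pressure and 10 ms, since weaker drive needs longer pulses and larger drops to fire reliably. Your dose is near its lower limit, so check repeatability in oil and delivery in tissue.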